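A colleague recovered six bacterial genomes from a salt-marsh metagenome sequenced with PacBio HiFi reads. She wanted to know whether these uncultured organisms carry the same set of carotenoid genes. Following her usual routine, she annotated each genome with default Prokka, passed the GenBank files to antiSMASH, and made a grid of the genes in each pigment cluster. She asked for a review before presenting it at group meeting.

Presented as it stands, the grid could show a conserved pigment gene as missing. Default Prokka drops coding sequences that overlap a predicted RNA, even a doubtful tRNA on the opposite strand. antiSMASH inherits the loss, since it only finds genes in records that have none annotated. Rerun all six genomes from their unannotated nucleotide FASTA files with `--genefinding-tool prodigal`, which calls genes without that filter, and rebuild the grid. How often such losses occur is unknown, so check each remaining blank with tblastn before calling it an absence.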